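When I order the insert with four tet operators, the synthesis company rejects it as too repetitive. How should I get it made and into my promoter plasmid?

I'd build the array from annealed oligos, which generally escape the repeat screening applied to gene fragments. Four 19 bp operators plus spacers fit into two oligo pairs of about 60 to 70 bases per strand. Use different spacers throughout, and give each junction a unique, nonpalindromic four-base overhang.

Phosphorylate the oligos with T4 PNK in ligase buffer, with each pair at 10 µM. Heat to 95 °C for five minutes and cool slowly, since the operators can form hairpins. Dilute 1:200 and ligate 1 µL of each duplex with 50 ng of cut, purified vector. If there are no convenient sites, add outward-facing BsaI sites by inverse PCR, provided the backbone has none. Avoid Gibson overlaps containing operators, because they can misalign and change the copy number.

Transform a recA strain such as NEB Stable and grow at 30 °C. Screen about eight colonies with flanking primers on a 2% gel, then sequence the whole array, looking for lost operators and single-base deletions.

If you'd rather buy it, vary the spacers, alternate the natural tetO1 and tetO2 variants, and resubmit it as a clonal gene, which costs more time and money but tolerates repeats better. If the exact number and spacing don't matter, you can also cut an array from an existing Tet plasmid.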